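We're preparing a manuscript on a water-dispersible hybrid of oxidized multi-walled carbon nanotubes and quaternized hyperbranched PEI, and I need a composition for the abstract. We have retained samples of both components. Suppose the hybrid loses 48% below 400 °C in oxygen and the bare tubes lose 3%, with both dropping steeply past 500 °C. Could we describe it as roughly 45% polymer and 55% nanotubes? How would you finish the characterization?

Don't publish that split. In oxygen, these hybrids lose far more below 400 °C than nitrogen-derived polymer content and bare-tube loss jointly account for, likely because some nanotube carbon burns off with the coating. Remove unbound polymer by washing, and dry the hybrid. Have nitrogen mass percentages measured for the hybrid, your starting tubes and the exact quaternized derivative. Polymer wt% is then 100 × (N_hybrid − N_tubes)/(N_derivative − N_tubes). Present the thermal curve as qualitative support for coating, and put the nitrogen-based composition in your abstract as an estimate.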